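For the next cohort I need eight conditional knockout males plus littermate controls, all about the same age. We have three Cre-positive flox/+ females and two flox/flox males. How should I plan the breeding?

Cross your Cre-positive flox/+ females to the flox/flox males now, but plan on an expansion generation. Assuming an autosomal gene, an unlinked hemizygous Cre and normal viability, only one pup in eight will be a knockout male. Three litters of six to eight pups would give you just two or three.

Set up one trio and one pair, and keep them breeding. From the offspring, keep Cre-positive flox/flox animals and Cre-negative flox/flox animals of both sexes. If the knockouts are healthy and fertile, crossing these two genotypes makes one pup in four a knockout male, and another one in four a Cre-negative flox/flox male littermate control.

With that cross, 32 pups gives eight knockout males only on average. Aim for about 48, which gives better than a 90% chance. That means seven or eight litters, so set up about ten females to allow for missed pregnancies. Collecting them may take two rounds of litters. If your driver can be passed through males, three to five knockout males with Cre-negative flox/flox females is a convenient arrangement. Start all matings in the same week, adding soiled male bedding three days beforehand, and most births should fall within two or three weeks. Allow four to five months until the cohort is born, plus aging time.

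If knockouts can't breed, expand the Cre-positive flox/+ stock and repeat the original cross, aiming for about 96 pups from 18 to 20 females. If you can run the experiment in batches, your current breeders could instead supply the cohort over four or five rounds, with each knockout tested alongside a littermate at the same age.

Check which parent should carry your particular Cre, since some drivers recombine in the germline, and genotype for the deleted allele as well as flox and Cre. Keep some Cre-positive flox/+ males too, or breed Cre-only controls if your driver has a known phenotype.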